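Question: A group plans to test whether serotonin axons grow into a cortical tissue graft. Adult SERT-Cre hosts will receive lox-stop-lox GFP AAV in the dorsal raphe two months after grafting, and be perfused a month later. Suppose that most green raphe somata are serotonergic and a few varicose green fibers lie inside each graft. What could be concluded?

Model answer: The inference relies on a complete gene being held silent by a small obstruction. Such obstructions commonly lower expression without abolishing it, so product turns up where none is expected. A splice-site mutant thought to lack a protein can show it in another cell type, possibly because some transcripts are still processed correctly.

Here the obstruction is the stop cassette, and the unexpected producers are non-serotonergic neurons, about two thirds of those in the dorsal raphe. They can account for roughly 1–10% of labeled ascending axons. Their share inside a graft is unknown, and a few fibers could all belong to that minority. The result would show that virally labeled host neurons reach the graft, but calling this serotonergic ingrowth could be wrong.

Cre-dependent AAVs leak, and a largely specific injection site doesn't identify any particular axon. The group should stain sections from every graft for GFP, SERT and serotonin, then follow each green fiber through a high-resolution confocal stack. Injected Cre-negative hosts would help to reveal leak, but cannot replace this step. GFP-only fibers should be reported as unconfirmed, and serotonergic ingrowth claimed only where SERT or serotonin labeling follows the fiber itself.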